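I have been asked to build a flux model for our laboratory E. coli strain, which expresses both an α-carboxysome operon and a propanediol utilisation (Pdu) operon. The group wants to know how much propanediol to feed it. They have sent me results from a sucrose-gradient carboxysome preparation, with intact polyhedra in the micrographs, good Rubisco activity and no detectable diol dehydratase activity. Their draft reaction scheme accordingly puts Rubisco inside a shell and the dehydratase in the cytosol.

These numbers come from whichever particles one purification retained. With this compartment pair, each standard procedure can recover its own enzyme and none detectable of the other, even though the particles are similar in size and share shell proteins. I could therefore get exactly these data from cells full of loaded Pdu compartments, and my model would release propionaldehyde in the wrong place.

Before assigning locations, I need a fresh culture divided before lysis. One half goes through the usual carboxysome sonication, pelleting and sucrose gradient. The other goes through the usual Pdu detergent lysis and differential centrifugation. I will keep both protocols unchanged, since nobody knows what causes the selectivity. Then I will measure Rubisco and dehydratase in each product, blot for both shell families and check integrity by electron microscopy.

If dehydratase is still missing, I will trace it through the lysate and discarded fractions. The evidence for selectivity comes from one other host, so single-operon E. coli controls should go through both procedures too. The feeding calculation can follow.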